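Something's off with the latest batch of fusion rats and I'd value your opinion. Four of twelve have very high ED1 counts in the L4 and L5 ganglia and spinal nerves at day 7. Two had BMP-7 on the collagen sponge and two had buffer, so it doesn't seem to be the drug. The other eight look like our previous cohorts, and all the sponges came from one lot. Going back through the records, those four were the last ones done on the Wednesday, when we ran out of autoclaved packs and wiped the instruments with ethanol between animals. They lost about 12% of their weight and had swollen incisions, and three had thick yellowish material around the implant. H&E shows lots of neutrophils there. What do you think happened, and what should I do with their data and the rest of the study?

Those four almost certainly have surgical site infections, because wiping with ethanol does not sterilise instruments. Infection beside the ganglia would explain the ED1 counts. Gram stain the implant sections and culture any unfixed material, though a negative result won't exclude it.

Exclude all four from the main analysis for the documented sterility breach, applying that rule to any other rat operated on with wiped instruments. Report the exclusions and show results with and without them. The other eight remain usable if their wounds and H&E are clean.

Tell your vet now, have any surviving rats checked, and report the deviation to your animal committee when requesting replacements. Then continue with one autoclaved pack per rat plus spares, randomise treatment order, and stop operating when the packs run out.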